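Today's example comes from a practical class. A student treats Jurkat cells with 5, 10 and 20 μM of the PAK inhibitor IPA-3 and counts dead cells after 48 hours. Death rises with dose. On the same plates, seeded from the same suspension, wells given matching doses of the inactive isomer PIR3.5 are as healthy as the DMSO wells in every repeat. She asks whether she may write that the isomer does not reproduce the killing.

She may. This comparison breaks down when PIR3.5 is itself toxic, as in HL-60, where it can kill far more cells than IPA-3 does. That is why each line needs its own check. But look at her plates: the isomer matches DMSO in her line, at her doses, density and duration. She can therefore read it as an ordinary negative control. She plots all three treatments and reports IPA-3 killing relative to vehicle. The result argues against redox toxicity shared by both compounds, although it does not by itself prove that PAK inhibition causes the death.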